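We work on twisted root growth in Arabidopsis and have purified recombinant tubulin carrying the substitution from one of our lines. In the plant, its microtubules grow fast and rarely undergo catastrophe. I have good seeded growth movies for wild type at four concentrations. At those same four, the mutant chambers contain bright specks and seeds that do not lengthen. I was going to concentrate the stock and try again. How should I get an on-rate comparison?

Seeded growth is measurable only between two limits: below one, seeds do not elongate, and above the other, tubulin assembles or aggregates in solution. A mutation that favors assembly can lower both. Your plant phenotype points that way, so loading more protein could make matters worse.

Start at your lowest working wild-type concentration and test the pure mutant at one-half, one-third, one-fifth and one-tenth of it. Keep going even where wild type would not grow. If extensions appear, measure several concentrations in that range and repeat independently. Fit each protein's growth rate to v = kC − b, with C as concentration. The ratio of the slopes gives the relative apparent on-rate without requiring any shared concentration.

Should every dilution fail, mix mutant and wild type equally and compare with pure wild type at matching totals. Choose totals whose wild-type half cannot sustain growth, and verify this by running the largest half alone. Report the rates as the mixture's. Support for mixing is thin and comes from yeast, so that control matters for your plant protein.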